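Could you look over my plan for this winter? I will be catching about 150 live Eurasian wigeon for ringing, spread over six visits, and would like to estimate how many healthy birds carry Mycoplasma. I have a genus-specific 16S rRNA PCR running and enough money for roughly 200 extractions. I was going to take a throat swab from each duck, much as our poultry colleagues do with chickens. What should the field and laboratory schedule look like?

Use some of your spare extractions to choose the sampling site. In apparently healthy greater white-fronted and taiga bean geese sampled after hunting, throat swabs miss nearly all the carriers found by cloacal swabs. If wigeon are similar, your plan would make a common organism look scarce. Live ducks might not follow the geese, though, so I would not commit to the cloaca alone yet either.

1. Take a throat swab and a cloacal swab from each of the first 15–20 wigeon. Use separate sterile swabs and tubes, labelled with ring number and site, and change gloves between birds.

2. Store and extract both kinds in the same way. Run your genus PCR on each separately, with extraction blanks, a positive control and a no-template control. Repeat any run whose controls fail.

3. Before the next visit, sort the birds into positive at both sites, cloaca only, throat only, and neither. The two single-site counts matter most, since they show what you would lose by dropping either swab.

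4. If the cloaca finds carriers and the throat adds few or none, take only cloacal swabs thereafter. The gap in geese may well reflect mycoplasmas living chiefly in the cloaca and reproductive tract, but your choice rests on which swab finds carriers, whatever the reason.

5. With any other outcome, including no positives at all, keep taking both and count a duck as positive if either swab is positive. Your budget would then cover about 100 birds, which is preferable to 150 tested at a site that could miss many carriers.

6. Report the positive fraction as detected carriage, with a binomial confidence interval and the sites sampled, since some carriers could escape both swabs.

Pack two swabs per bird for the first catch, and have those results in hand before you pack for the second.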